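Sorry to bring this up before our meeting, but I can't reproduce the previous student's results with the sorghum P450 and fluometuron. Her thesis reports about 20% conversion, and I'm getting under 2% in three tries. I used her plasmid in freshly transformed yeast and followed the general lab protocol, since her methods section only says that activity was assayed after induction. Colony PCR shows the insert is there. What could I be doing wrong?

Quite possibly nothing. My best guess is that her host strain or induction differed from the general protocol. Check the strain first, because she may have used one carrying a plant reductase, such as WAT11, and ordinary yeast can give far less activity.

Assuming a galactose promoter, leftover glucose is next. Wash the cells, induce in 2% galactose for 16 to 24 hours with good aeration, then sample at 2, 6 and 24 hours after adding fresh fluometuron. Percentage conversion also depends on cell density and substrate concentration, so ask for her notebook or email her. Find out whether she used whole cells or microsomes too, since either can miss activity that the other shows.

The quickest test is her glycerol stock, if it survives, beside your transformants and a known active P450. If only hers works, check your host and sequence the plasmid, since PCR won't reveal mutations. That's a sound plan to bring to the meeting.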